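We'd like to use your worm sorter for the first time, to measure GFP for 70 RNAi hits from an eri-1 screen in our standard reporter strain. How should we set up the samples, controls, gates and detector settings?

Start with a pilot of vector and a few strong hits, then lock the settings. I'm assuming a COPAS or BioSorter, where exact gains depend on the instrument and reporter.

Feed about 300 synchronized L1s per clone at 20°C and read them as young adults, before progeny appear. Wash and settle three times in M9 with 0.01% Triton X-100, then dilute to about one worm per microliter. Aim for 100 gated worms per clone on each of three days.

Include nonfluorescent worms, gfp RNAi, a known reporter modifier, and vector every 10 to 12 samples. Randomize the order and flush between samples to limit carryover.

Gate on time of flight against extinction to exclude eggs, debris and clumps, dispensing a few events onto a slide to check. Keep the gate generous and never gate on GFP. Use 488 nm excitation and the green detector at roughly 10 to 20 events per second. Put vector at 10 to 20% of full scale, checking that your brightest hit doesn't saturate.

Normalize GFP to size and same-day vector, treating each day's median as one replicate. Younger vector worms make a useful comparison for clones that slow growth. If your standard strain lacks eri-1, expect mostly weaker effects. A few hits may even reverse, perhaps because knockdown is shallower or reaches fewer tissues, so use two-sided tests. Retest negatives and clear reversals beside the screening strain before dropping them.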